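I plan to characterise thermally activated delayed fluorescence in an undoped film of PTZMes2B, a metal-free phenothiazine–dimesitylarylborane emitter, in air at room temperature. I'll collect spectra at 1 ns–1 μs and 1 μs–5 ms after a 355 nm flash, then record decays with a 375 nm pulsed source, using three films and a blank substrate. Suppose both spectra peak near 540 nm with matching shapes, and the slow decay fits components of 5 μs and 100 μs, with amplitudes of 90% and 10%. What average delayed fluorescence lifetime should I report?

Your late window could collect phosphorescence as well as delayed fluorescence, so the comparison with the prompt spectrum matters. To distort the average, direct triplet emission would need to supply a substantial share of the slow photons. The 100 μs component carries about 69% of the delayed light, so if it were phosphorescence, you would expect a red shift or changed shape in the late spectrum. A very small singlet–triplet gap could hide that shift, but it would also favour reverse intersystem crossing. In a metal-free emitter, triplet radiative rates are roughly 0.1–100 per second, against your slow decay rate of 10,000 per second. Phosphorescence should therefore be minor, and the two components more plausibly reflect a spread of conformations and environments in the film.

The prompt and delayed signals also differ in their sensitivity to oxygen, which preferentially quenches long-lived triplets. This doesn't cancel against the blank or between films. A dense neat film limits oxygen access, although some shortening is possible, so your value should be labelled as measured in air. The change from 355 to 375 nm excitation matters little, since both should relax to the same emitting state long before a microsecond has passed.

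The delayed fluorescence assignment is sound, and I would report an intensity-weighted average lifetime of about 71 μs. Taking your percentages as pre-exponential amplitudes, this is ΣAτ²/ΣAτ = (0.9 × 25 + 0.1 × 10,000)/(0.9 × 5 + 0.1 × 100) = 70.5 μs. The amplitude-weighted average is 14.5 μs, so state which definition you use, and give both components and their amplitudes alongside it, specifying an undoped film in air at room temperature.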